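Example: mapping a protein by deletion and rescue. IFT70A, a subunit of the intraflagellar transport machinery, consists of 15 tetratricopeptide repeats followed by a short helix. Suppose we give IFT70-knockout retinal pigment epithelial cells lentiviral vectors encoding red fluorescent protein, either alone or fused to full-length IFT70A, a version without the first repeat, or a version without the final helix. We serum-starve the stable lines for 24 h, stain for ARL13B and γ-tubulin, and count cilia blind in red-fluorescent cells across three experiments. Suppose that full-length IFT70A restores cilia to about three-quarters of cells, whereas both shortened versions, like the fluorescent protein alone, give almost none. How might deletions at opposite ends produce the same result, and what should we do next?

My first question is whether the shortened proteins are there at all, since missing protein would also fail to rescue. But only red cells are scored, and the fluorophore is part of the fusion, so outright failure of expression is unlikely. Degradation would have to spare the fluorophore, or leave too little fusion to work, for both constructs. That is possible, but lentiviral expression usually supplies ample protein, and I would expect a modest shortfall to give partial rescue. The full-length result also shows that the tag is tolerated.

So why might both ends matter? Tetratricopeptide repeats stack into a superhelix that can wrap around a partner, and terminal helices often cap and stabilise the stack. Removing either end could therefore spoil the same binding surface, directly or by loosening the fold. IFT70 wraps around a stretch of IFT52, which makes that contact my leading candidate.

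I read this as showing that both ends are needed for ciliogenesis, most likely because both are needed to join the IFT-B complex. Next I would immunoprecipitate each fusion and probe for IFT52 and IFT88, using the input blot to confirm size and abundance, and check localisation at the ciliary base. I expect only full-length IFT70A to bind well.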